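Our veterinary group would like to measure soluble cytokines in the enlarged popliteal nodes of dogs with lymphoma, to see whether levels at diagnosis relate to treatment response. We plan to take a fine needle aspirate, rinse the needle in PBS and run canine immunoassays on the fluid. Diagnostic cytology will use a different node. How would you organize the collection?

Find out which pass to use before committing to a single puncture. In healthy human level Va neck nodes, sampled without suction and assayed by Olink, a second pass gives richer and more consistent protein profiles, which blood carryover alone cannot explain. Your species, disease and assay all differ, so treat that as a reason to compare.

In three or four dogs, make two ultrasound-guided capillary passes into one node with fresh 23G needles. Flush each with 1 mL of ice-cold PBS into its own tube. Fill an identical needle completely with the same dog's skin-prick blood and flush it likewise. Spin at 400 g for 5 minutes and freeze the supernatants separately at −80°C. Note any redness, but keep those tubes.

Measure a few of your cytokines in all three samples, counting as nodal only those above blood. If the first pass equals or betters the second and exceeds blood in every dog, keep your single puncture. If the second outperforms both the first and the blood, adopt it for the cohort.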